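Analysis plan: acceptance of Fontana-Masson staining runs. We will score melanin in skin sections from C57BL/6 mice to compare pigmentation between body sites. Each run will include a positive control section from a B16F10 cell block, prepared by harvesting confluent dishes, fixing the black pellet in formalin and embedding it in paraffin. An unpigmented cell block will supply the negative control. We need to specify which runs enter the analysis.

The control cells are fixed, so their only job is to contain melanin. Pellet color is a concern when live B16F10 cells must form tumors: in at least one stock, black cells give smaller day 12 intradermal tumors in C57BL/6 mice than pale cells, which is why injection cultures are harvested below 80% confluence. Nothing has to grow from a paraffin block, and abundant pigment suits a positive control. We will use the black pellet as planned and accept runs with clear silver deposition in that control and none in the negative.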